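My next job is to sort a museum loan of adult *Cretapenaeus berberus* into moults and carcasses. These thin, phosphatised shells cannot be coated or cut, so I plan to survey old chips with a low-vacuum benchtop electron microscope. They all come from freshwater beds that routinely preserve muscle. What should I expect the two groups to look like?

The obvious start would be to put everything with fine inner laminae in the carcass tray. But moults of this species can keep those laminae, so I should be prepared for both groups to look alike. A different microscope doesn't help me if I am merely scoring the presence of something they share.

I need to find tissue that leaves with the living animal, which means muscle. Its absence is informative here because these beds normally preserve it.

I'll go over each fossil in white light and then at 365 nm. A glow won't settle anything, as shell and muscle both fluoresce. For ambiguous patches I'll record spectra from about 1 mm² through a 410 nm long-pass filter, scale each to its peak, and compare them with known muscle and cuticle from the deposit. Muscle can add a broad band at 500–700 nm.

I can't quote an accuracy for this, and an empty body might have lost its muscle to decay. My labels will read "carcass" for body muscle, "probable moult" for cuticle alone, and "indeterminate" wherever laminae are all I have to go on.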